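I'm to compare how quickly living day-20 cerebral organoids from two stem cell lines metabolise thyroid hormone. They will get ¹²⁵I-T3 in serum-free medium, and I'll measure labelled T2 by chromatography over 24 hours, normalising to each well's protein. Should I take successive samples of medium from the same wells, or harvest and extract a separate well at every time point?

The obvious worry is unequal organoid size, but normalising to protein allows for that.

More interesting is that medium reports a reaction only if its product gets out. Whenever a readout needs a further event, real activity can pass unnoticed. Drugs that reduce the parasite Theileria, for example, get overlooked when the screen waits for its host cells to stop growing.

To fool me, that would require a product that fails to emerge. I'd have one if I were giving T4 to measure deiodinase-2: organoids this young release no detectable new T3, possibly because precursors keep it, so that job needs sonicates. But my product is T2, made by deiodinase-3, and they do release it. The signal also depends on uptake, which is properly part of metabolism by living tissue.

Separate harvests would use up organoids needlessly. I'll take successive medium samples from the same wells.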